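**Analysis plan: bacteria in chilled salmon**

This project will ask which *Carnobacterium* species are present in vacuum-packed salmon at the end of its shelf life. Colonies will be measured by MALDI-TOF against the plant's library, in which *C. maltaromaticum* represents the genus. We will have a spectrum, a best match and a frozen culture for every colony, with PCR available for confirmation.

Strong matches will be logged as "*Carnobacterium* sp." until sequences support a name. In *Streptobacillus*, a sister species can score as a Biotyper library's only member of the genus and also pass supposedly specific PCRs. That result isn't uniform across labs or established for *Carnobacterium*, so we will check for it by sequencing several strong matches alongside authenticated *C. maltaromaticum*.

For naming, we will compare near-complete 16S with type strains, then build a maximum-likelihood tree with 100 bootstraps from concatenated housekeeping genes suited to this genus. An isolate must fall within a species' cluster. Doubtful ones will undergo genome-wide average nucleotide identity comparison with the type strain in both directions, using 95–96% as the boundary.

Is this sure to work? Gene trees do separate the *Streptobacillus* relatives, but our chosen genes must first resolve the *Carnobacterium* type strains. Adding confirmed spectra to the library or screening by dendrogram is not a guaranteed repair. Until either passes validation on independent isolates, we will assign species by sequence.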